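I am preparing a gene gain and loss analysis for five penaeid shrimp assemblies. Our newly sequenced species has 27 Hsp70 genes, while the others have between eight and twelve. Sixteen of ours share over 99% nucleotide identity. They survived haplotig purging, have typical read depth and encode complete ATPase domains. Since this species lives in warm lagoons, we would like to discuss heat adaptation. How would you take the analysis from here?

Before fitting any model, find out what repeated unit those sixteen genes belong to and how many copies of it exist. Shrimp genomes can hold many copies of a large integrated DNA virus carrying host-like genes, including heat shock genes. Such copies are real and may have introns and complete domains, so your checks cannot exclude them. I would proceed as follows.

1. Search the loci against available endogenous virus and repeat sequences, and align their flanks with one another. Similarity that continues across adjacent genes may mark a larger element.

2. If the element is unknown, gather genomic BLASTN hits to the shared region, make a consensus, and extend it repeatedly until both termini appear. Aim for three supporting loci throughout, and be ready for hundreds of kilobases. Do not keep only virus-like contigs, since that can discard the host-like regions.

3. Predict genes on the consensus, allowing splicing. Look for viral polymerase, capsid and envelope genes with both protein and profile searches, because amino acid identity may be under 30%.

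4. Map the consensus to your assembly and intersect the matches with all 27 genes. Set the threshold from the identity distribution. Above 95% can suit recent insertions.

5. Divide total nonoverlapping matched length by consensus length, and compare the answer with half the number of element-host junctions, including any in telomeric repeats. A result near sixteen is suggestive, but each gene must still be placed within an element.

6. Tabulate host, virus-borne and unresolved copies for all five species, since relatives can differ greatly in viral content. Exclude viral copies from gains and losses, then check the remainder for allelism and duplication.

Evidence for this kind of inflation is still narrow, and old insertions may resist reconstruction. If your genes lie in ordinary host DNA, analyze them normally. If they are viral, their number does not demonstrate a host expansion for heat tolerance.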